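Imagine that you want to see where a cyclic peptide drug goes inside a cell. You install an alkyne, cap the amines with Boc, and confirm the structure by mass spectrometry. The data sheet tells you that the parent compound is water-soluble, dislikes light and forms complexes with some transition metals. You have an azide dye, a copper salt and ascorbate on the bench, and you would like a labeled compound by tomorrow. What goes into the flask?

Labeled peptide forms only when copper is available to join alkyne to azide, and your peptide greatly outnumbers the copper. Capping its amines leaves hydroxyls and amides that can probably still hold the metal, so you may get nothing. Whenever a peptide binds any transition metal, supply a copper ligand from the start. Try 0.2 equivalents each of copper(I) iodide and 2,2′-bipyridine, mixed beforehand, with 0.4 of ascorbate. The evidence is modest and varies among labs, so run a little with and without ligand and compare them by LC-MS.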